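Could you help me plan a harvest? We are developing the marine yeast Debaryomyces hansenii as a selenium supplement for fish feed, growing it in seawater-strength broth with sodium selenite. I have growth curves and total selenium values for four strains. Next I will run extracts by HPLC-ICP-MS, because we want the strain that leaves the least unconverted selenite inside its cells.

The customary saline rinse may leave selenite stuck to cell walls, making a good converter look poor. Instead, give each pellet three cold centrifugal washes in isotonic saline containing 25 mM sodium phosphate at pH 7.5, then freeze it in liquid nitrogen. This should dislodge more selenite while keeping most organic selenium. The evidence comes from algae, so test your yeast with one to three washes, with and without phosphate. Judge by the extracts, since bound selenite may never enter a rinse. Look for selenite reaching a plateau without organic peaks shrinking.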